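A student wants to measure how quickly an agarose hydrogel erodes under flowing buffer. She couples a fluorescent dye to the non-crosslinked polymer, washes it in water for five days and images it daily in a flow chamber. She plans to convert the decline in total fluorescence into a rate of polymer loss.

**Does fading establish erosion?** It does not, because much of the dye may remain unbound after water washing and escape from intact gel.

**How should she prepare new gels?** She should fully dissolve the labeled agarose in DMSO, precipitate it with acetone and leave it in acetone overnight before rinsing, drying and recasting.

**What must she verify before measuring erosion again?** Spots photobleached inside the recast gel should stay dark, including one followed for 1–2 hours. Recovery reveals mobile dye and calls for repeating the purification, however clean the washes look.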